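Sequence the small RNAs from a pool of wild grasses, find almost nothing viral, and you might declare the plants uninfected. Most could be carrying virus. Those RNAs are made by the plant's silencing defence, which may be weak in persistent infection, so you need RT-PCR to look for the virus itself.

Now take T cells being checked for reactions against healthy tissue. They can make almost no TNFα, a signalling protein, while plainly discharging their granules, probably because discharge takes less stimulation. Each misleading test relies on a further process that real positives can lack.

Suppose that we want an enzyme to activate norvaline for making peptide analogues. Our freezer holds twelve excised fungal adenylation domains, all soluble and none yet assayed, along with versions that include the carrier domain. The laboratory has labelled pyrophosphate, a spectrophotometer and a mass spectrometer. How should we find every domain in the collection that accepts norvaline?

You will reach for pyrophosphate exchange, but it too has a further process built in. ATP becomes labelled only if activation reverses, so reversal stands where silencing and TNFα production stood. Functional domains can give no counts, probably when reversal is negligible, and your shortlist could omit a useful catalyst.

So start with exchange, then retest every silent domain by hydroxylamine trapping, which needs the forward reaction only. Give 10 µM enzyme 5 mM norvaline, ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C. Add acidic ferric chloride and read at 540 nm against controls lacking enzyme or norvaline. Then weigh the loaded carrier construct, looking for a gain of 99 Da. Use about two equivalents of norvaline and ATP, because with plenty, some domains attach several residues and you would miss that peak.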